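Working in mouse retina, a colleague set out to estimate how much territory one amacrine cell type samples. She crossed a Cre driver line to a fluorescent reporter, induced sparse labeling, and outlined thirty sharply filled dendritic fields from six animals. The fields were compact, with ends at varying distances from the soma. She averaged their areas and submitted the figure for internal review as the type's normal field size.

Adopting that average could understate both the cell's reach and its number of partners. Every animal carried the same driver, so if it impairs dendritic growth, all six could agree on an abnormal size. Sharp filling would not reveal this. The concern rests on limited, qualitative evidence from flies, with no established cause, so it needs testing in her mice.

Our review asked her to check the dendritic ends against a counterstain, and then compare other known types labeled by this line with the same types in other lines, at matched retinal locations. Crowded retinas she had discarded could supply them. Shrinkage across several types only in her line would point to the driver.

Our main request was to measure the target with an independent driver and the same reporter and protocol, or in electron microscopy from another genotype. Soma position and stratification should guide identification, leaving field size aside. Agreement would validate her figure, while larger fields should supersede it. Until then, she should report thirty cells from one line as a possible underestimate.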